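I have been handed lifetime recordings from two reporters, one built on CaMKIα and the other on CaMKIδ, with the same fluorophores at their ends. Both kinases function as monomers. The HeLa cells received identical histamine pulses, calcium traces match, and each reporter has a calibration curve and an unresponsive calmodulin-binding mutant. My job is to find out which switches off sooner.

Reusing a tag design would worry me with CaMKII, where a layout that preserves α holoenzymes appears to disrupt β. There, activity is prolonged by phosphorylation between neighbouring subunits, so faulty assembly could pass for fast isoform kinetics. These CaMKI enzymes work as monomers, however, so the tags have no holoenzyme to break and I have no reason to run assembly checks.

I will subtract baselines, apply the calibrations, fit each cell's decay after the pulse, and compare time constants with confidence intervals across independent transfections.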